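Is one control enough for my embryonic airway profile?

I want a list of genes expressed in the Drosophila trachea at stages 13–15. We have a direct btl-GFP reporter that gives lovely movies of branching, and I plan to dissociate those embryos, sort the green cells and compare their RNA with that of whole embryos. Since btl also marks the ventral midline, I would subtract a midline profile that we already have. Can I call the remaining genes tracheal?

Best answer: No. A direct btl reporter also labels amnioserosa, lateral ectoderm and endoderm. Your eye picks out tubes, but the sorter takes everything bright enough, and subtracting midline leaves those three tissues behind. Expect only about twofold enrichment of trachealess.

Use another enhancer, or require two labels that overlap only in trachea. Validate either choice by imaging whole embryos at high gain at each stage, then testing a pilot sort by qPCR for tracheal and off-target markers. If you keep btl alone, call the cells reporter-positive and confirm candidates by staining.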